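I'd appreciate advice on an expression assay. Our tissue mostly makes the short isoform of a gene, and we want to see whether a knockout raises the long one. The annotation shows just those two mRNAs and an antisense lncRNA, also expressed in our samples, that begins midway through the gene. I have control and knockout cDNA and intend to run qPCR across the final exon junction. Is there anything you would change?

You could end up reporting another RNA as the long isoform and underestimating the increase. The lncRNA's promoter may also drive a sense transcript that splices an unannotated first exon onto your final exons, as in mouse cardiac Trdn. Its amplicon would be identical.

Put the forward primer in a host exon upstream of that promoter, and amplify across a splice junction the short isoform lacks. Not every locus does this, so check stranded RNA-seq for a new sense exon beside the promoter. Until you know, treat the downstream exons as shared.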